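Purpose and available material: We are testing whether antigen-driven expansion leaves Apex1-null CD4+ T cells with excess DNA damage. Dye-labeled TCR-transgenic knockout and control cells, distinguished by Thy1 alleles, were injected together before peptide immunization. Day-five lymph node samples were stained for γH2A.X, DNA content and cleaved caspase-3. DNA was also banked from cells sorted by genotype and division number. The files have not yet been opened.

The damage endpoint will be abasic sites in the banked DNA, measured with an aldehyde-reactive probe. We anticipate a knockout excess, especially after three or more divisions.

For γH2A.X, the prespecified direction is control above knockout. Normal T cells responding to antigen stain intensely as they replicate and repair DNA. Apex1-null cells cycle less, die more, and probably make fewer of the incisions that provoke signaling. Ranking damage by this stain would therefore put the genotypes in the wrong order.

For each animal, we will compute log(knockout median intensity / control median intensity), expecting a negative value. We will then match cells on dye peak and DNA content. If the value moves to zero, reduced cycling is the likely explanation. If it stays negative, diminished repair signaling gains support.

We will conclude that repair has failed if weak staining accompanies elevated abasic sites and cleaved caspase-3. Since the evidence is sparse and laboratories disagree, we will inspect the direction in every animal and verify that dividing controls outshine naive cells.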